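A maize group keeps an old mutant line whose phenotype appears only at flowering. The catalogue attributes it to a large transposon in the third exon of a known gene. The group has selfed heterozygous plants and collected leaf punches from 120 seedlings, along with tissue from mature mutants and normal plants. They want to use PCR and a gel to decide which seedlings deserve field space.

A band reports the distance between primer sites on the actual chromosome. Call that distance L in wild type. An insertion of length I gives L + I, often too long to amplify. If this line has no insertion there, both alleles give L.

Selfing produces genotypes in a 1:2:1 ratio. With identical bands, all are called normal, so the error is 1/2 + 1/4 = 3/4. Adding a transposon primer cannot remove the L band from homozygotes.

It follows that the mature mutants must be tested first. Amplify across the listed site beside normal DNA. If mutants lose L and give an insertion junction, proceed. If they retain L, use a validated linked marker or a confirmed allele. A deletion of length D gives L − D, and known heterozygotes should show both bands.

Drosophila ebony illustrates the choice. The annotated e^1 insertion is an unreliable target, whereas e^11 has a scorable deletion of roughly 500 bp and no detectable protein despite elevated mRNA. Laboratories' results are mixed and may not extend to maize, so let your own parental test decide.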